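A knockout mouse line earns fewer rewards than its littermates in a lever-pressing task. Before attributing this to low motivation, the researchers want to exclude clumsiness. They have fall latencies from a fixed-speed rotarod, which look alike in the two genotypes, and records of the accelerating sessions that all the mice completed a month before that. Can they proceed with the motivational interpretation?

Most people would subtract the mean latencies and read zero as equal coordination. But write, schematically, latency = untrained ability + practice gain. Subtracting knockouts from controls gives:

Observed gap = untrained gap − (knockout gain − control gain).

Equal accelerating sessions need not produce equal gains, so a real deficit can cancel at every speed, whatever the sample size. Remove the gain terms by testing naive littermates, or reduce them with an unfamiliar, rapidly reversing rod, repeating fixed speeds alongside. Evidence for complete cancellation is sparse, so assume neither answer. Meanwhile, report "no difference detected after training" and keep clumsiness as a possible explanation.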